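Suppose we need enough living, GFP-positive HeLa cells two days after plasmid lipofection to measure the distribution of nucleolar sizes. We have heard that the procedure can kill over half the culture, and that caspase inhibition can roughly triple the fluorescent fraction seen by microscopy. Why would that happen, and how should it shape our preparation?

Begin with survival: much of the killing is caspase-dependent apoptosis, which Q-VD-OPh mostly prevents. Let T expressing cells survive with probability s, and U others with probability u. The positive fraction is then Ts/(Ts + Uu). Assuming that inhibition raises s proportionally more than u, this fraction climbs with delivery unchanged. That step is unproven, and improved uptake or protection of plasmid from caspase-activated nucleases could also contribute. You gain measurable cells either way, so apply 100 µM Q-VD-OPh from 20 minutes before adding complexes until hour 48.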